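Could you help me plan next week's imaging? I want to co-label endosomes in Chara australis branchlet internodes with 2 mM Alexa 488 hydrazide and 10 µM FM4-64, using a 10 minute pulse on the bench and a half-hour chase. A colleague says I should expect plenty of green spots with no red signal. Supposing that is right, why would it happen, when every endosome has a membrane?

Your colleague is right: with that schedule, FM4-64 is undetectable in over four of every ten Alexa-containing endosomes. The cause is unsettled. The wall might retain one dye longer, so that they enter vesicles at different times, or the red signal might just be too faint after brief loading. Sorting is also possible, but those green spots alone would not demonstrate it.

You can get co-labelling above nine in ten without resolving this. Keep your concentrations, give both dyes 45 minutes on ice, wash, and image after 40 minutes at room temperature.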